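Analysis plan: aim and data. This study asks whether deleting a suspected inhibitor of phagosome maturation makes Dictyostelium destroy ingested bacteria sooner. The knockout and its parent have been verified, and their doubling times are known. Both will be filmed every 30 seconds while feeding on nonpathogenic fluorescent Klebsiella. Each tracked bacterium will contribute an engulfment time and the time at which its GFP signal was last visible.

The conventional choice would be to compare early exponential cultures. However, such parental cells need only 3–5 minutes per bacterium, so even a truly faster knockout could look the same. We will therefore lengthen the baseline by growing the cells more densely.

Before any comparison, the parent will be assayed at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. We will lock in the lowest density that yields a fluorescence half-life of 15–20 minutes while preserving motility and feeding. This pilot also checks whether the slowing, which has narrow support and no established mechanism, occurs in our background.

Both lines will be harvested at that density in eight independent experiments, with about 30 bacteria followed per line each time. Kaplan–Meier curves will start at engulfment, with signals that outlast tracking censored. Each experiment will supply one value, 100 × parental AUC / knockout AUC, where AUC is the area under the curve from 0 to 75 minutes.

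Values consistently above 100 will support acceleration only if controls stayed slow, phagocytosis and macropinocytosis were comparable, and differences did not follow harvest density. Conclusions will be restricted to dense cultures.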